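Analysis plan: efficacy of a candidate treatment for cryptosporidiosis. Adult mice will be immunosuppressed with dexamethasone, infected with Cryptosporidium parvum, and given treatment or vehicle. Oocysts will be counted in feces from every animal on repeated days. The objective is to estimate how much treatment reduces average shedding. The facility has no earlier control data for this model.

Mice will live four per cage, leaving only for about ten minutes in clean beakers to provide individual samples. Single caging would supply more independent units, but can leave only about half of controls shedding, instead of nearly all, with output at least severalfold lower. Because these estimates rest on limited evidence, a pilot will check shedding.

Whole cages will be randomized, and sample size multiplied by 1 + 3ρ, where ρ is the within-cage correlation. After confirming adequate control shedding, we will compare cage averages of each mouse's log(mean count + 1), retaining nonshedders.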